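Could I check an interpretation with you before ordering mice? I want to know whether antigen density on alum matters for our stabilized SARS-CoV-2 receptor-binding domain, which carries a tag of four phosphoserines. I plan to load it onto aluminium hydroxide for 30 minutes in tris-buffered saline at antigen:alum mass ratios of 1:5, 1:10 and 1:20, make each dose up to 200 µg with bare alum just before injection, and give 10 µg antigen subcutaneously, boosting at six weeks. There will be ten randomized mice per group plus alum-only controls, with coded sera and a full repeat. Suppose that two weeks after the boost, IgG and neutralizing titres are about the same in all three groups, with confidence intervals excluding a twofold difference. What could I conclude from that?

I first want to know whether the three preparations really differ in density. Ten micrograms of RBD is roughly 0.4 nmol, or 2 × 10^14 molecules, loaded onto 50, 100 or 200 µg of alum. Taking a rough surface area of a few hundred square metres per gram, I get average spacings near 9, 13 and 18 nm. With a footprint of about 20 nm², even the densest preparation covers only around a quarter of the surface. Saturation should not flatten the series, and thirty minutes should be ample for binding.

Could antigen then migrate onto the bare alum and make the groups identical? Most of it would have to detach and rebind before B cells sampled it. Four phosphoserines bind by ligand exchange, and all the engaged contacts must release together for the protein to leave. Tris-buffered saline supplies no competing phosphate, so I would expect release to take days or longer, against minutes between mixing and injection. Interstitial phosphate, at roughly 1 mM, will promote gradual release, but freed antigen also faces dilution, drainage and competition from abundant tissue proteins for the bare surface. Some transfer is plausible, but rapid equalization is unlikely. Loaded and bare particles may clump together, though that would largely preserve the spacing on each loaded crystallite.

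The range is the more relevant limit. Fourfold in density is only twofold in spacing, and all three estimates are around the reach of an antibody's two arms, so much sparser loading might behave differently.

I would conclude that, at 10 µg antigen and 200 µg total alum, loading ratios from 1:5 to 1:20 change peak post-boost IgG and neutralizing titres by less than twofold. That is a meaningful negative result, and you could choose a ratio in this range for convenience. It would not extend to other densities, primary responses or durability. I would go ahead and order the mice.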